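Dear student,

Seeing few stained nuclei after a high dose of the inhibitor FDI-6, you might think the missing cells had gone. Many remain, but for unknown reasons show no nucleus with the DNA dye Hoechst. A whole-cell stain finds them.

Similarly, a fluorescent myelin sheath that has lost its axon can look broken under a confocal microscope. Thin membrane still joins the pieces, probably too dim to detect. In both cases, damage weakens the very signal used to find the damaged object.

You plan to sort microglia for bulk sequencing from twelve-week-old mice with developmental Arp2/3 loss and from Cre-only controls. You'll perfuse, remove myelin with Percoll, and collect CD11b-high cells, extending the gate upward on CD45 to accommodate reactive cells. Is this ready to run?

Your sort also relies on altered cells remaining visible. CD11b is your Hoechst, and cells below the gate are your faint membrane. Omit them and the mutant transcriptome will look too mild.

These microglia can stay CD45-low despite reactive histology, while splitting into CD11b-high and markedly CD11b-low populations. The evidence comes from one model and the cause is unknown, but your gate may well be extended in the wrong direction. Start from live CD45-positive singlets, exclude CD3, CD19, Ly6C and Ly6G, and locate CD11b background with a fluorescence-minus-one control. Then view the whole CD45-low band and, if it splits, sort and sequence both populations.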